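Puromycin labelling is meant to reveal where a neuron makes its proteins, by tagging them during synthesis. However, a brief dose given only to cell bodies also produces signal in distant axons, perhaps through transport of tagged protein or spread of the drug. Axonal production can thus be overstated.

Nanovials are meant to reveal which cells secrete antibody, by housing each in a small open capsule that traps its product. While the capsules are being filled, antibody from one cell reaches others, and their occupants get credit for it.

Each assay attributes a mobile signal to the place where it lands.

**Exercise**

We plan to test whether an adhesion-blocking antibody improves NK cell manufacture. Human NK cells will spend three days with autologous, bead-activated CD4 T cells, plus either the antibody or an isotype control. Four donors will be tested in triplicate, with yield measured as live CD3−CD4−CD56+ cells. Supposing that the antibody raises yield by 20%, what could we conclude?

**Solution**

The readout assumes that markers stay put, yet cells have days in which to exchange them. Where exchange occurs, a treatment can alter the reading merely by altering the traffic.

T cells are the source, like the cell bodies or the secretors, and NK cells are the recipients. Unlike stray antibody, CD3 crosses at cell contacts. Reducing adhesion could therefore leave more NK cells inside the gate without producing a single extra cell, and we might adopt a useless additive.

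Improved yield is not yet established. NK cells cultured with activated CD4 T cells can acquire CD3 and stain dimly for CD4, so excluding these markers undercounts them. Give the NK cells a tracking dye before culture. In both arms, count live, dye-positive singlets with NK markers, allowing for dye dilution and retaining dim CD3 and CD4 events. For each donor and arm, calculate the gating loss as 1 − (strict count/inclusive count). Credit the antibody only with a gain in the inclusive count.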